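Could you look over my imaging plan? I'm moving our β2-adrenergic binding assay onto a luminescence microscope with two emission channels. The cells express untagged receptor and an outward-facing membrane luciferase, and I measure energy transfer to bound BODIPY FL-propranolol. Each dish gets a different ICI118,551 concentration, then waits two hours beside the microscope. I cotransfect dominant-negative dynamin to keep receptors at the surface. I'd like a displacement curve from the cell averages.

Move that two-hour wait onto ice, and stagger the dishes so each is imaged promptly after removal. Even with dynamin blocked, low ICI118,551 concentrations increase bystander BRET at room temperature, possibly by bringing additional receptors to the surface. A camera will confuse receptor density with occupancy just as a plate reader does. Chilling restores ordinary displacement for this pair.

Since the mechanism is unproven and your format is new, include a matching room-temperature series initially. Compare each series with its own tracer-only dishes, and fit only if the signal declines without first climbing.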